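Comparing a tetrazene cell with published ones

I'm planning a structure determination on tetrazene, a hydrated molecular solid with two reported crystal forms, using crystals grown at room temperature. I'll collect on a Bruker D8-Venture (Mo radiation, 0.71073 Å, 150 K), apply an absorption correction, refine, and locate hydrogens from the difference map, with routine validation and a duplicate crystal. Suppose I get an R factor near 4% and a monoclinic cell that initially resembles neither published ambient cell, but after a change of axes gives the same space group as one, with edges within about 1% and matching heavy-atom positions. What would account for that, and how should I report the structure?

Reflection positions measure the lattice, while intensities measure the electron density within it. A monoclinic lattice can be described by several choices of axes, giving quite different edges, β angles and space-group symbols for identical packing. An initial mismatch therefore says little.

Cooling to 150 K could cause a phase transition, so that the structure no longer represented the crystals as grown. A different form, however, should show changed symmetry, extra reflections, or altered packing that no change of axes could remove. A chance resemblance between cells would not also reproduce the heavy-atom positions. Subtle proton ordering could escape notice because hydrogen scatters X-rays weakly, but nothing suggests it here. Edge differences of about 1% are ordinary for a molecular solid cooled by roughly 145 K. The R factor supports the model, while the coordinate match establishes its identity.

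The result is the known form in a different cell setting, with thermal contraction the likely source of the small differences. It should be reported as a redetermination of that form at 150 K, giving the transformation matrix, both cells in a common setting with their temperatures, a heavy-atom overlay or r.m.s. deviation, and the located hydrogens and hydrogen-bond geometry.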